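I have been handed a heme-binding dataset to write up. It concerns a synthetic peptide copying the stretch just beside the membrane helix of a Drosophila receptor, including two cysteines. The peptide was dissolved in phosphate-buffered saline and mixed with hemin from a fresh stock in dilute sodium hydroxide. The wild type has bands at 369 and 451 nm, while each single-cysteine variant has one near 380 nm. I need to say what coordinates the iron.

Could the preparation have changed the ligand count? That is a concern for membrane fragments held in detergent, which can pull a ligand away while leaving heme bound. For those I would compare two detergents before assigning anything. These cuvettes contain only peptide, hemin and aqueous buffer, so there is no detergent effect to test. I can read the spectra as usual.

The wild type's split band suggests two thiolates. Losing the split with either substitution suggests that both cysteines contribute. The variants might retain one thiolate, but free hemin absorbs in the same region, so I will overlay a hemin-only control. I will also add imidazole to separate aliquots and to that control, looking for peptide-dependent bands near 360 and 421 nm. Then I will request electron paramagnetic resonance to confirm thiolate ligation.

My draft will say that the spectra support bis-thiolate heme in this peptide in solution. They do not tell me whether one peptide molecule supplies both ligands, or what the intact receptor does.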